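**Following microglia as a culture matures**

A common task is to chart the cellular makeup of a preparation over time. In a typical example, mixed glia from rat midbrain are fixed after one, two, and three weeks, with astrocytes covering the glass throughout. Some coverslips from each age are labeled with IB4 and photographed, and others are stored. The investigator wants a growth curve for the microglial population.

A growth curve requires a label that remains visible when cells change shape. IB4 strongly marks round, activated microglia, but ramified cells may be indistinguishable from surrounding astrocytes. A stable population that gradually branches can thus seem to shrink. Immunostain each age for Iba1 or CD11b, and plot all nucleated, positive cell bodies per unit area. Record round, lectin-bright cells as a fraction of that total. Because support for this precaution is qualitative and comes from cortical cultures, compare both labels on the same midbrain coverslips before trusting lectin alone.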